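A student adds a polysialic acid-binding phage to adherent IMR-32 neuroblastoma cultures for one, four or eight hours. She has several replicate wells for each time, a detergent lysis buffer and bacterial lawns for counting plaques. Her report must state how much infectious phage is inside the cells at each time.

**1. She should treat the cells with soluble polysialic acid before lysis. How is this done, and why?**

She rinses twice with medium, applies fresh medium containing 1 mg/mL polysialic acid for three five-minute rounds at 37 °C, and finishes with five PBS washes. The dissolved sugar outcompetes the cell surface for the phage, freeing particles that would otherwise be counted as internal.

**2. Why not use acid or a protease?**

Capsids often withstand more than cells do. Acid can deform the cells before all the phage comes off, and even concentrated proteinase K leaves survivors. Since external phage can greatly outnumber internal phage, a small remnant can dominate the count.

**3. What should she report, and when can she believe it?**

For every time, she reports the lysed titer minus the titer of matched cells processed without lysis. The latter must be much smaller, or she needs further rounds. Few systems have been tested, so she should verify that cells loaded at 4 °C, which blocks entry, fall to background after treatment.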